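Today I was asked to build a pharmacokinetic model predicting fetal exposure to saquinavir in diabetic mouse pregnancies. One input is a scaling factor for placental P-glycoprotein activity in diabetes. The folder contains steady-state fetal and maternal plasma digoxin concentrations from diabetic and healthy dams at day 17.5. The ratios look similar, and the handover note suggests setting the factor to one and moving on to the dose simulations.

These ratios arise as drug crosses two syncytial layers, with P-gp between them and gap junctions linking them. Digoxin, being narrow and poorly membrane-permeable, probably takes the junctions, however well it reports P-gp in brain. Halved activity would lift its ratio less than a fifth, while bulkier saquinavir could be affected much more. I therefore cannot fix the factor at one. I will request steady-state paclitaxel ratios with knockout controls, measure binding by equilibrium dialysis in each group, and multiply by the fetal-to-maternal ratio of unbound fractions. Meanwhile, I will simulate a range.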